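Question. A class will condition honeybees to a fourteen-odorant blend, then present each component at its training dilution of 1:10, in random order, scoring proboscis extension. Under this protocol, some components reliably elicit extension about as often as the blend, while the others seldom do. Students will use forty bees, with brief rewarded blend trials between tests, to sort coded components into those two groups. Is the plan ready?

Model answer. A yes/no score under strong stimulation raises the possibility that the test is too forgiving. If weak and strong activity both produce a full response, their difference disappears. In a loosely similar way, giving cells extra viral replication proteins can conceal inhibition in a reporter assay, probably by easing competition. With honeybees, components tested at training strength can all trigger extension despite unequal learning, and separate only when diluted about tenfold below the weakest training concentration.

Such masking requires the weaker components to draw responses nearly as often as the blend. Here they seldom do, so 1:10 already resolves the distinction wanted. The plan is ready. Test at 1:10, compare each component with the blend using McNemar tests at 0.05/14, and report the proportions responding.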